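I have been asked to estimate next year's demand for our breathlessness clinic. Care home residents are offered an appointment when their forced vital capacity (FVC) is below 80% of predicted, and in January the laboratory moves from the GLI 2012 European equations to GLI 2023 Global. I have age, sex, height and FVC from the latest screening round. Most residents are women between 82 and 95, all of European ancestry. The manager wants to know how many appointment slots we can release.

Before releasing any, I need to know which way the predictions move. My instinct says that pooling lowers the European prediction, so fewer residents will qualify. But GLI 2023 was refitted with one weight per ancestry group and sex across all ages, and Europeans still dominate its oldest data. The curve apparently absorbs that changing mix as slower decline, and the old predictions do not bound it. At average height, its FVC exceeds the European value after about 78 in women and 91 in men. Most of our residents should therefore lose points, and we may need more slots.

I will evaluate both equations for every resident, since taller people cross earlier, and calculate new percent predicted = old percent predicted × old prediction / new prediction. Then I will count those crossing 80% in each direction, by sex, and base the forecast on that.

I will also count with GLI 2012 Other, which keeps the old age curve, and show both if the staffing decision differs. Comparing equations cannot tell me whether any extra referrals reflect real disease.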